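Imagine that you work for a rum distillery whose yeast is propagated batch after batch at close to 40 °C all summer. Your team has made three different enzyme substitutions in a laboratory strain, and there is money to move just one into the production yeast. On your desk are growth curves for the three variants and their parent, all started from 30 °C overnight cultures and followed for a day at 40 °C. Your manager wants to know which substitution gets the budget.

Before you spend that money, ask whether these curves can rank the candidates. They cover only the first day in the heat, and a real benefit may take a couple of days to appear. You could throw away your best variant. One untested explanation is that every strain starts out living on components it built at 30 °C. Those fall to roughly 1/2^n per cell after n doublings, so the cells need to keep dividing, and leaving a saturated flask in the shaker will achieve little.

So ask for a week. Start five lineages per strain from separate colonies, in 20 mL of YPD at OD600 0.1, and shake them at 40 °C. Every 24 hours, read the density and dilute back to 0.1 in fresh medium. Do seven passages, however dull the first two look, and add more if densities are still drifting. Average the last three stable passages within each lineage, and compare each variant with the parent by Welch's t-test, allowing for the three comparisons.

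Fund the substitution with the largest lead that holds across passages and lineages. Then check it in the production yeast, where both the benefit and the delay may differ.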